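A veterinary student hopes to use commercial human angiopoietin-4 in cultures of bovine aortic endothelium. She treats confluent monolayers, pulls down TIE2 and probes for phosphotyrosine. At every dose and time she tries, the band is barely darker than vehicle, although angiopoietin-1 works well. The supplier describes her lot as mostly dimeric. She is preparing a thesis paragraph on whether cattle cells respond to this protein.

**1. Can she conclude that the cells are unresponsive?**

She cannot yet. A poorly oligomerized ligand may activate only a small junctional pool of TIE2, which lysis mixes with the rest. When a fraction f of baseline signal increases k-fold, the blot shows 1 + f(k − 1). A hypothetical sixfold increase in 5% would look like 1.25-fold.

**2. What should she measure next?**

She needs the ratio of phosphorylated to total TIE2 inside junctions. She should treat confluent coverslips for an hour, titrating from a few hundred ng/mL, alongside vehicle, angiopoietin-1 and angiopoietin-2. After fixing, she stains phospho-TIE2 (human Tyr992), total TIE2 and nuclei, and images at matched, unsaturated settings. Blind to the phospho channel, she outlines several hundred random contacts per condition and divides the background-subtracted intensities.

**3. What would justify a verdict?**

A ratio consistently above vehicle across at least three independent experiments indicates weak junctional agonism. Negative imaging with working controls supports inactivity under those conditions. The method rests on limited work in TIE2-overexpressing human cells, so she should validate both antibodies in bovine cells by knockdown.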